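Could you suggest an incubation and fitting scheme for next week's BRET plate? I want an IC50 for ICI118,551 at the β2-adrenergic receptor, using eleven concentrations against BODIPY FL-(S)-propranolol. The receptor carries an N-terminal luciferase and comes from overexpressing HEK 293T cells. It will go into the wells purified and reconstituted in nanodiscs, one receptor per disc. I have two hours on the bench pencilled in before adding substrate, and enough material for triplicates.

A BRET curve reports simple competition when the competitor changes nothing except how many receptors hold tracer. That reading fails in live HEK 293T cells overexpressing this receptor with a separate, membrane-anchored luciferase. There, low concentrations of ICI118,551 raise the signal after two hours at room temperature, which is why those cells are incubated on ice.

Your wells contain purified receptor in nanodiscs. No cell is present to deliver extra receptor or release stored tracer, and each receptor carries its own donor on its own disc, so it cannot move into a region richer in luciferase. Your signal follows occupancy, and the ordinary plan applies.

1. Mix the discs with tracer near its Kd and your eleven competitor concentrations. Include tracer-only and tracer-free wells.
2. Leave the plate for two hours at room temperature.
3. Add substrate and calculate acceptor emission divided by donor emission.
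4. Subtract the tracer-free ratio and scale the tracer-only response to 100%.

Run your triplicates on the bench as planned, and take the IC50 from a one-site fit.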